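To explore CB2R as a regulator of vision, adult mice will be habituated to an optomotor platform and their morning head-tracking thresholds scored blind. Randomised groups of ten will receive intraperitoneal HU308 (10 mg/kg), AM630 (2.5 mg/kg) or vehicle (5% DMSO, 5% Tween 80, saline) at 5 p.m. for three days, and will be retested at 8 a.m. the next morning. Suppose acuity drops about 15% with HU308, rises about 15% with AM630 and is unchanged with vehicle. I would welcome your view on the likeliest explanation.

I start with what the platform measures, which is the finest grating that elicits a visible head movement. That depends on the retina, the subcortical reflex pathway and the mouse's readiness to move. Could HU308 simply make mice sluggish and AM630 make them more alert, with vision unchanged?

If so, I would expect weaker or less frequent tracking after HU308 even with coarse, easily seen gratings. But a 15% shift takes a typical threshold of roughly 0.39 cycles per degree to 0.33 or 0.45, which is substantial for such a stable reflex. HU308 is highly selective for CB2 and should not cause CB1-type sedation at this dose, especially 15 hours later. I also find it hard to see how alertness alone would push habituated, healthy mice that far beyond their normal limit. The unchanged vehicle group and consistent morning testing argue against practice, injection stress and time of day.

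Next I wonder whether the delay could reveal a rebound, reversing the apparent direction of each drug's action. That would require both drugs to clear and both to leave sizeable opposing adaptations after just three doses. Residual exposure to these lipophilic compounds, or a lasting downstream effect, is the simpler explanation. Opposite shifts with an agonist and an inverse agonist also fit one shared receptor better than two unrelated actions.

My likeliest reading is therefore that CB2R signalling restrains optomotor acuity, so that activating it lowers acuity and suppressing its ongoing activity raises it. A retinal site is plausible, although systemic dosing cannot locate the effect, and AM630 cannot distinguish endocannabinoid tone from constitutive receptor activity. I would expect both drug effects to disappear in CB2R knockout mice, and would use electroretinography to begin locating them.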